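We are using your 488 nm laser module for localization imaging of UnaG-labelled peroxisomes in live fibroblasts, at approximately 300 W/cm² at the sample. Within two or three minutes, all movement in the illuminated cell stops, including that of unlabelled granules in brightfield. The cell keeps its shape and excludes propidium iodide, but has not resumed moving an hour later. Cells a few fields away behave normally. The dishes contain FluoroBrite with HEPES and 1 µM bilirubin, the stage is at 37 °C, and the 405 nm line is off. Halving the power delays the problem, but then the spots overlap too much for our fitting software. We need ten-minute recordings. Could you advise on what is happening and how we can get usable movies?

This is almost certainly phototoxicity. Heavily irradiated cells can freeze in place with their membranes intact, so propidium iodide exclusion does not show that they are healthy. The normal cells nearby argue against a problem with the medium or temperature alone. Please treat the arrest as irreversible, and assume that damage starts before movement stops.

First add an oxygen scavenger, which may allow ten minutes at your present power, probably by limiting reactive oxygen species. Use a generous volume of phenol-red-free, high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8, since the reaction produces acid. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. UnaG keeps blinking with more photons per event, but stays on about five times longer, hence the lower bilirubin. Restore growth medium afterwards.

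Protection is not assured in fibroblasts, and peroxisomal oxidation needs oxygen. If the buffer is insufficient or unsuitable, reduce the total dose as follows.

- Lower the bilirubin along with the power. Bilirubin binding switches UnaG on and light switches it off, which explains the overlap at half power. Try 150 W/cm² with 0.25 to 0.5 µM (about 0.1 µM with scavenger), accepting slower sampling.
- Record in bursts. Five seconds every minute cuts the dose twelvefold, or about 24-fold at half power. Use 10 ms frames, close the shutter between bursts, and discard the crowded opening frames.
- Use multi-emitter fitting, available in ThunderSTORM, to tolerate more overlap. Lower-expressing cells will also help.
- Confine the light with a small field stop and inclined illumination, or TIRF for peroxisomes near the coverslip.
- Without scavenger, try 0.1 to 0.5 mM Trolox and, if you have CO2, omit HEPES, which can promote peroxide formation under light. Expect only modest gains.

To identify the main source of damage, give the original exposure to untransfected cells with and without bilirubin, and to labelled cells with bilirubin, timing the arrest in each. Similar times implicate the blue light itself. Earlier arrest with bilirubin or UnaG means that reducing that component should help too.

Validate the new settings by checking that granules move normally in illuminated and unilluminated cells throughout the recording and for several hours, ideally confirming that the cells go on to divide.

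If uninterrupted movies still cause damage, track peroxisomes at low power or use SIM, at roughly 100 to 120 nm resolution. For localization imaging, HaloTag with a spontaneously blinking far-red dye such as HMSiR is usually much gentler, although it requires a laser near 640 nm.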